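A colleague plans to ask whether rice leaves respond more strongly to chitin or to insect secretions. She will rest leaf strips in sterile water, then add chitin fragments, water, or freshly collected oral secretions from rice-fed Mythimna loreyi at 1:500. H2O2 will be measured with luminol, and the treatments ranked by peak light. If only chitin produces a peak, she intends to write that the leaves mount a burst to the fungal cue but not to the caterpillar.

The ranking would be unsafe, because one of the treatments also changes the measurement. Crude secretions from rice-fed M. loreyi lower luminol chemiluminescence at 1:500 even without plant tissue, probably by quenching the signal. A flat trace might mean that the strips made little H2O2, or that they made a burst which was hidden. The water treatment cannot separate these explanations, since it lacks both the stimulus and the dimming. Nor can a chitin peak, which shows only that the strips and reagents work when secretions are absent.

The main revision is to replace the crude material with a dialyzed fraction, as follows.

1. Dialyze the secretions in tubing with a 3.5 kDa cut-off, and recover the contents of the tubing.
2. Cut the strips and rest them in sterile water as planned.
3. Take a reading from every group before treatment.
4. Add the retained fraction at a final dilution of 1:100, with the chitin and water groups running in parallel.
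5. Read again at one, three and five hours.

These conditions give measurable H2O2 in rice engineered to be highly responsive, while ordinary rice gives less.

Because she wants to compare two different stimuli, she should also check the fraction itself, as it cannot be assumed free of interference. She should add 2 µM H2O2 to water with and without the fraction at 1:100, leave out the tissue, and read both with luminol after five minutes. A lower reading with the fraction means that it interferes, and a smaller peak than chitin's could not then be taken at face value as a weaker response.

I recommend going ahead with the revised treatment, dropping the claim based on a flat crude trace, and presenting the experiment as a comparison of chitin with the high-molecular-weight fraction of the secretions.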